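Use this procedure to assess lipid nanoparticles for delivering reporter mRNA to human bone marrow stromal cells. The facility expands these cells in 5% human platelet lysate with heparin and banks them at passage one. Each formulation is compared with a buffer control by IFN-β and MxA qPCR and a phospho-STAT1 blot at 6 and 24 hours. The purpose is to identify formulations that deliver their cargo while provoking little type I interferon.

Establish that the buffer controls are at rest before calling any formulation quiet. Human platelet lysate (hPL) can activate interferon signalling by itself. The evidence comes from one glioblastoma line and one product used with heparin, so stromal cells need their own check.

1. Thaw into the usual medium to aid recovery. At the first passage, divide the cells between hPL and 10% fetal bovine serum (FBS) without heparin. Dilution is no substitute, since signalling can persist at 2.5% hPL.
2. Grow for two or three passages. Treat this as a first guess, because the time needed for activation to fade is unknown.
3. Seed both cultures at equal density, and include FBS plus heparin to reveal any contribution from the additive. Harvest unstimulated wells at 6 and 24 hours from three independent cultures.
4. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA.
5. Calculate ΔCt as target Ct minus reference gene Ct. Subtract the ΔCt of the FBS buffer control from every condition, then calculate 2^(−ΔΔCt). This shared reference is essential, because giving each medium its own sets both baselines to one.
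6. Verify that added interferon raises phospho-STAT1 and MxA, and that transfected poly(I:C) induces IFN-β. These show that low readings come from responsive cells.
7. Require a low FBS baseline that holds across passages. Otherwise, adapt for longer or obtain cells never exposed to hPL.
8. Bank the adapted cells and test formulations in a single FBS lot, with matched buffer. Fold change is 1 + S/B for added signal S and baseline B, so a high baseline could make an inflammatory formulation look harmless. Primed cells might instead overreact.

Staying in hPL is reasonable if both media give equally low baselines and similar responses. If manufacturing requires hPL regardless, use early passages and confirm the chosen formulations in hPL-free medium.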